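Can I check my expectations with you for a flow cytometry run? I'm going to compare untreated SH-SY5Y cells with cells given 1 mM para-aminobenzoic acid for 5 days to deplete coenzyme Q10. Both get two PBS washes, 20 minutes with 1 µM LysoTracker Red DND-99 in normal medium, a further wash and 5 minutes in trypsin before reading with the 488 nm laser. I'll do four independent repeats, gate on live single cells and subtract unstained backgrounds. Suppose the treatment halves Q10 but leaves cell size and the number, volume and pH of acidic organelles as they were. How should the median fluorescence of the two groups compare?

LysoTracker is a weak base that accumulates in acidic compartments, so its signal depends mainly on their volume and pH, along with loading conditions. It does not sense coenzyme Q10. A misleading result would therefore have to arise from something that unstained controls and gating cannot reveal.

A false difference could come from residual para-aminobenzoic acid affecting the dye, which unstained cells would miss. However, this compound absorbs in the ultraviolet, well away from the excitation and emission wavelengths used. It is also small, mostly anionic at neutral pH and not trapped in acidic organelles as the dye is. Appreciable collisional quenching would need roughly millimolar concentrations or more, and two washes followed by 20 minutes in normal medium should leave far less. Interference is therefore unlikely.

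A false match could arise if little of the signal reflected acidic organelles. The 488 nm laser excites this dye inefficiently, 1 µM encourages some nonspecific staining, and dye can leak during trypsinisation. These effects could reduce sensitivity, but with matched timing they apply equally to both groups and would not create a difference. A bafilomycin-treated sample would show how much of the signal depends on acidity.

With cell size and organelle number, volume and pH unchanged, the background-subtracted medians should be about the same, giving a treated-to-untreated ratio near 1. Halving Q10 should not in itself change the fluorescence.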